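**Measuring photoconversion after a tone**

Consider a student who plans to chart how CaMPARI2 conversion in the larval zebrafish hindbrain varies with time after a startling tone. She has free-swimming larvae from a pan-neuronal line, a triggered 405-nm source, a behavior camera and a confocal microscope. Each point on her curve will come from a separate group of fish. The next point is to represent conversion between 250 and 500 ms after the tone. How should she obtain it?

She should use a 250-ms pulse that starts 250 ms after the tone. CaMPARI2 turns irreversibly from green to red where violet light coincides with high calcium, so the light must occupy the interval being measured.

A different choice applies when the goal is a clear map of responding hindbrain regions. Although an acoustic escape can be complete within 200 ms, a pulse starting at 750 ms labels those regions more strongly and consistently than one starting at 250 ms, and it is the default for mapping. Results differ between laboratories, so anyone making such a map should compare the two onsets in their own preparation.

Here, however, the 250–500 ms window is itself the quantity of interest. Moving the pulse would measure a different point on the curve. The procedure is as follows.

1. Choose the regions to be measured before collecting data.
2. Set the light to about 1.1 W/cm² at the sample, and verify that it comes on 250 ms after the tone and goes off at 500 ms. Count from the stimulus, not from the end of the movement.
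3. Deliver 100 tones spaced 45 s apart, each with its pulse. Hold these conditions constant across the curve.
4. In the same session, give a control group identical tones and light, with each pulse ending as the tone begins.
5. Confirm that escape rates are similar between groups, because larvae see the light and its timing can change their behavior.
6. Image both channels, calculate each region's red/green ratio, and divide it by the control median for that region.
7. Plot the result with its spread between fish, describing it as conversion during that window.

Modest enrichment at this point is a valid measurement and gives no reason to shift the light. The student keeps the 250-ms onset and enters the value on her curve.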